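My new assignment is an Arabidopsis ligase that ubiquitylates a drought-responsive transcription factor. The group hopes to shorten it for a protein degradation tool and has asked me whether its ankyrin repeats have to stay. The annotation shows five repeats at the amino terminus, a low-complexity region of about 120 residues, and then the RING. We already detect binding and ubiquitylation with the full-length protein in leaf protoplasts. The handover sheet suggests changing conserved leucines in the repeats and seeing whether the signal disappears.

The group needs to know whether the protein works with the repeats gone, so that is the protein I should build first. Those leucines are probably buried. Changing them could leave a misfolded lump that disables an otherwise capable enzyme. Jumping straight to the RING could also make the repeats seem essential, because I would lose any contacts made by the low-complexity region.

1. I'll compare the annotation with a structure prediction, find where the ankyrin fold ends, and remove all five repeats. The entire low-complexity region stays. This boundary is my most important decision.

2. I'll transfect protoplasts with the deletion, wild type, an inactive RING mutant or empty vector, each with substrate and tagged ubiquitin. The last two conditions will reveal background from the plant's own ligases. I'll blot inputs to compare expression.

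3. I'll assay binding by co-immunoprecipitation. Separately, I'll pull down the ubiquitin under denaturing conditions and blot for the transcription factor.

4. If both activities remain at similar expression, the repeats are dispensable in this assay. A loss settles less, so I would try other cut sites and check folding or self-ubiquitylation before declaring them required.

5. Next I'll test the repeats alone and the RING alone to map binding. The repeats might bind by themselves and still be unnecessary.

6. Only then will I mutate residues, choosing exposed ones likely to touch the substrate. If a mutant fails while the deletion works, the deletion decides necessity.

7. If a relative naturally lacks the repeats, I'll test it too, working out its boundaries afresh. Any dependence on a substrate modification needs its own experiment, since another region could recognize the same mark.

Support for this order of work is narrow and mostly qualitative, from overexpressed human proteins. Our answer would need checking at native levels in plants, and for each new substrate.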